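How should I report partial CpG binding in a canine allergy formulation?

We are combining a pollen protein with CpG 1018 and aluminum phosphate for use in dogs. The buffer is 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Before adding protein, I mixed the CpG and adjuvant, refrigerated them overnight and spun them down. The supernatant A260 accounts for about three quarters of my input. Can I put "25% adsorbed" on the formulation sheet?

Not yet, because your detergent could explain the missing quarter. LDAO at 0.05% can remove free CpG even at pH 7 in physiological salt, with no visible precipitate. Its small protonated fraction probably precipitates the oligonucleotide. Aluminum phosphate is negatively charged and should bind little CpG, so suspect incompatibility first.

Simply leaving out the aluminum will not settle it. That control loses CpG too, and dividing by it can skew the answer either way. Do this instead.

1. Total the LDAO from every stock, including the pollen protein.
2. Prepare replicate aluminum-free CpG tubes with no LDAO, the protein's carryover level and 0.05%, at each pH you intend to use.
3. Mix, refrigerate and spin them exactly as before.
4. Read against matched blanks. CpG 1018 in mg/mL equals A260/(25.6 × path length in cm).
5. Divide each concentration by that of the tube with neither detergent nor aluminum. This recovery is the decisive number. If it is low, omit buffer components one at a time to confirm the cause.
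6. Only where recovery is complete within replicate error, add adjuvant and calculate the bound fraction as 1 − (supernatant concentration/aluminum-free control concentration).
7. Check the adjuvant's zeta potential without CpG. Substantial binding to a negative surface deserves another look.

If LDAO is responsible, reduce it as far as protein solubility allows. Recheck the complete formulation during storage, since losses can persist at a few thousandths of a percent with antigen present. Alternatively, adsorb CpG to aluminum hydroxide in about 2 mM phosphate before adding protein, which appears to protect it.

The evidence is limited to phosphate buffers, and results differ between labs. Some real adsorption remains possible, so let your own controls decide what you report.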